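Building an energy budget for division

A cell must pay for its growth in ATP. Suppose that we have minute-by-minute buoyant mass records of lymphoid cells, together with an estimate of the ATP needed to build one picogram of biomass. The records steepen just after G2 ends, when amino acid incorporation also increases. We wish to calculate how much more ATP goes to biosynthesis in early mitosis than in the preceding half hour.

The natural first move is to multiply each slope by the ATP cost. That risks charging biosynthetic prices for solutes gained during mitotic swelling, a possibility that higher incorporation does not exclude. First weigh cells with and without EIPA, starting at 10 µM, to inhibit swelling. Confirm that the volume increase is blocked while translation and G2 growth hold steady. Then build the budget from the inhibited slopes, because the apparent extra demand may vanish. Should the drug reduce translation, leave that demand unresolved. Cell lines differ, so no standard discount applies.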